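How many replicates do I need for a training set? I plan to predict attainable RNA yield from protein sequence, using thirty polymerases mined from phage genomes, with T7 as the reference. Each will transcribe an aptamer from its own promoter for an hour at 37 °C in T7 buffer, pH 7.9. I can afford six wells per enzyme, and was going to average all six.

**Best answer:** Before counting replicates, notice that all thirty enzymes would be measured under conditions inherited from the reference. Where candidates have different working ranges, that marks down the ones furthest from the default, and repetition only makes the biased number more precise. People comparing enzymes that digest plant cell walls meet this when a powerful acid-preferring one barely touches a leaf in neutral buffer.

In your case, any polymerase poorly suited to pH 7.9 would get too low a label. The model could then learn to reject sequences that are excellent under other conditions.

Specifically, mined phage polymerases can have a steep peak near pH 6.5, so that T7 buffer understates output about two- to sixfold. Even pH 7.0 may show little of it. Nobody knows how common this is, so split your wells from the outset: three in 40 mM MES at 6.5, and three in HEPES at 7.5. Dilute into the same neutral dye buffer for reading, since pH also affects the aptamer. Average within each pH, keep both values, and label each enzyme with its better mean divided by T7's better mean.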